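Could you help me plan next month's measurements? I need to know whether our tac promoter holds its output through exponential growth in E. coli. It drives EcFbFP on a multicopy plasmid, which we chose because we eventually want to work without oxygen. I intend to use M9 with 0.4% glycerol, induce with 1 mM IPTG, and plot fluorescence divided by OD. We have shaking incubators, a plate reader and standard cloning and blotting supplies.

The most useful change is to replace EcFbFP with iLOV and check it against YFP. With strong expression in glycerol minimal medium, EcFbFP can give a falling curve even if tac never changes. It is partly degraded, and synthesis might also outpace the flavin supply. PpFbFP shares the problem, and a degradation tag will not cure it.

1. Clone iLOV and YFP separately behind tac in the same vector and host. Include nonexpressing cells, and keep EcFbFP alongside to see how far it drifts in your hands.

2. Grow everything in your glycerol medium at 0.01, 0.1, 1 and 10 mM IPTG. Shake well, since YFP requires oxygen.

3. Read the flavin reporters with 450 nm excitation and 495 nm emission, and YFP at its usual settings. Subtract the nonexpressing cells' fluorescence/OD from each culture's ratio to obtain c. This matters because iLOV has only about an eighth of EGFP's brightness.

4. Find each culture's straight stretch of ln(OD) against time, perhaps OD 0.4 to 0.8, and fit the growth rate μ. Slower growth signals burden, but EcFbFP can drift even when growth looks normal.

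5. Fit the slope s of ln(c) over that stretch. Net production per biomass is c(μ + s). Read s near zero as steady state, near −μ as no net production, and below −μ as loss beyond dilution.

6. Credit a trend to tac only when YFP shows it too. Otherwise, run Western blots on equal biomass from three exponential-phase times. Weakening bands point to degradation or reduced synthesis, while constant bands with weakening fluorescence point to incomplete flavin loading. Continue with a reporter and conditions that match YFP.

The evidence behind this advice is limited to one strain over about one doubling, without long pre-induction. When you move to anaerobic cultures, iLOV will fluoresce, but verify its accuracy against mRNA.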